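A change meant to abolish an activity often leaves some behind, and in favourable conditions that remainder can do most of the job.

Biochemists can block a protein's pairing surface by attaching a tail that mimics its partner. A control tail, carrying a mutation that prevents normal pairing, may block just as well, probably because the tether keeps it at a very high local concentration.

Physiologists can delete the gene for the kidney transporter LAT4 in adult mice. Existing protein lasts for weeks, however, and a normal diet leaves capacity to spare, so an early test risks making the transporter look unimportant.

The mechanisms differ, but each experiment counts a working molecule as absent.

**Exercise.**

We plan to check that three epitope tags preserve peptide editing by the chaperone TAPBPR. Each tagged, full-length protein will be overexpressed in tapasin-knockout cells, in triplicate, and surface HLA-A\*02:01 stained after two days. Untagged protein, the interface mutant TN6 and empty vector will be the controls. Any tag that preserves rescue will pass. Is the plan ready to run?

**Solution.** The plan assumes that a protein with one function damaged will be silent, even in excess. Yet abundance lets whatever activity survives produce a large signal. TN6 corresponds to the mutated tail, and overexpression to the tether. A tag that spoiled editing could likewise leave rescue intact, and would wrongly pass. Waiting, which helps in the kidney, cannot help with a protein that is continually made.

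Although TN6 fails to bind folded MHC-I, its full-length form rescues surface HLA-A\*02:01, probably by chaperoning nascent molecules inside the cell. Change the constructs before running. Fuse each luminal domain to the HLA-G transmembrane domain, which lets it reach the surface and makes rescue sensitive to TN6. Run wild type and TN6 in both formats, calculating (mutant − vector)/(wild type − vector). Judge the tags in the chimera, once its TN6 version scores near zero.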